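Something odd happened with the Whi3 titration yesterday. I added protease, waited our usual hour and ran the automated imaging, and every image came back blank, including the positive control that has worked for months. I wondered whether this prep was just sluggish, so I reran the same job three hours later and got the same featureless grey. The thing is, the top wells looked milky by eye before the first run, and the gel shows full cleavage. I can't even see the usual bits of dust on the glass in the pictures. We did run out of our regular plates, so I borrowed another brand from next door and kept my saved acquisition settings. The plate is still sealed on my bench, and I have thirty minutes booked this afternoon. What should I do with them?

Spend the time finding focus by hand on that same plate. Milky wells suggest the protein condensed, and the missing dust says you weren't imaging the glass. The borrowed plate probably has a different bottom height or thickness, putting it outside your saved focus range.

Before you go, look up its skirt height, bottom thickness and material, and check that your objective has enough working distance. Keep it sealed.

Use the first ten minutes on a top well, with autofocus off and a 10x objective. Focus on the well edge, then find the inner surface, where the droplets should have settled. Coming from below, the first dust you meet is usually on the underside. Switch to your usual objective, set the correction collar if it has one, and approach carefully. If you can't see even a well edge, check the light path with a known slide.

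Take five minutes to update the plate definition and autofocus offset under a new name, testing the positive control and wells at opposite ends. Then acquire, using short z-stacks if time permits. If the bottom is too thick, use a longer working distance objective or move a few microlitres onto a coverslip.

Label these images as overnight samples, since Whi3 droplets can mature, and repeat the titration for your one-hour threshold.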